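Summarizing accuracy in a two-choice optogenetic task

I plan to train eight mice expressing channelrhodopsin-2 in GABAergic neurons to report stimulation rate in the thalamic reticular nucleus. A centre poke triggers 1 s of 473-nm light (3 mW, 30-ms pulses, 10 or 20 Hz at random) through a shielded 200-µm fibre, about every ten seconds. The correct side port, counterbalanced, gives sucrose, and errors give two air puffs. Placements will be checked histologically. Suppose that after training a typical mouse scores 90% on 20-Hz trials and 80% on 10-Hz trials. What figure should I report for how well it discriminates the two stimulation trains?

Report 85% correct, against 50% chance. The two trains are equally likely, so you average 90% and 80%. For a measure that separates sensitivity from the slight bias towards the 20-Hz port, add d′ = z(0.90) − z(0.20), or about 2.1. Calculate these per mouse, then give the mean and spread across all eight.

The 20-Hz train delivers twice the light, so could warmth be the cue? It averages only 1.8 mW for one second, against 0.9 mW, with about ten seconds to cool. That means roughly a few tenths of a degree at most, an implausible cue beside direct channelrhodopsin-driven firing, so it doesn't change how you read the 85%.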